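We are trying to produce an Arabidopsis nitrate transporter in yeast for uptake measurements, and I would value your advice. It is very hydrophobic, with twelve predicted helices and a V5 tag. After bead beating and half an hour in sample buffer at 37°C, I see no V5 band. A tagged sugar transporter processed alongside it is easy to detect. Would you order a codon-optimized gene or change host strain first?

I would first repeat the blot without warming the sample. Some very hydrophobic proteins become undetectable even at 37°C, probably by aggregating, while others like your sugar transporter blot normally. Expression is therefore still an open question.

Harvest fresh cells, because the existing sample may be beyond recovery. Wash and break them, keeping them cold during bead beating, and digest with DNase I to reduce viscosity. Add room-temperature 2× Laemmli buffer one to one, giving 2% SDS and 5% β-mercaptoethanol. Separate this into two portions and leave them for about 45 minutes, one at room temperature and one at 37°C. Process untagged yeast in parallel.

Blot equal quantities in neighboring lanes and include a long exposure. Carry forward the treatment with the clearest V5-specific band, which may run 20–25% below the calculated mass.

How often this helps is not established, but it costs little to find out. Should both lanes stay blank, try immunofluorescence, vary extraction or transfer, and verify the construct and transcript before ordering anything.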